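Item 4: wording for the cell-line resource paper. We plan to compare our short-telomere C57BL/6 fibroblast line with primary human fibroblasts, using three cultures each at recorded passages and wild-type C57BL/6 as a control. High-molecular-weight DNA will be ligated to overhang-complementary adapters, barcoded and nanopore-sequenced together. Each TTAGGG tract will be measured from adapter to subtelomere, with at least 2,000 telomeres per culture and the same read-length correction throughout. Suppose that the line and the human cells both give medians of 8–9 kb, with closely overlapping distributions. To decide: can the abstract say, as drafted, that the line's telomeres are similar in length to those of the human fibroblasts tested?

A telomere in this experiment first has to survive extraction. If it breaks, it loses either its natural end or its connection to the subtelomere, so requiring both the overhang adapter and subtelomeric sequence keeps the fragment from being counted as a short telomere. The same requirement guards against counting internal TTAGGG repeats. Measuring the tract itself also avoids the species differences in flanking DNA that complicate restriction fragment comparisons.

Next it has to accept an adapter. Mouse and human chromosomes end in the same repeat and both carry a 3′ overhang, so there is no obvious reason for capture to make unlike distributions coincide. Once barcoded, the molecules share a sequencing run, which removes differences between runs as an explanation.

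At the pore, shorter molecules are more likely to be read completely. Could that squeeze a much longer mouse distribution down to an apparent 8–9 kb? This is the most serious risk, but tracts of that size are comfortably within reach of high-molecular-weight nanopore sequencing, and your wild-type C57BL/6 cultures, with telomeres of several tens of kilobases, would expose such a ceiling. The control is already in the design, and the read-length correction is applied consistently.

Finally, the read joins at least 2,000 others from its culture, enough to describe the median and spread well, while three cultures show how reproducible those are. Closely overlapping distributions mean you are not relying on equal medians that conceal very different populations. Human telomere length varies with donor and passage, but the passages are recorded and the sentence is restricted to the fibroblasts tested. Nor does it claim statistical equivalence, or that the two cell types protect their chromosome ends or senesce in the same way. It describes length, which is what you measured.

On those results, the abstract can say as drafted that the line's telomeres are similar in length to those of the human fibroblasts tested, with no further experiment.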